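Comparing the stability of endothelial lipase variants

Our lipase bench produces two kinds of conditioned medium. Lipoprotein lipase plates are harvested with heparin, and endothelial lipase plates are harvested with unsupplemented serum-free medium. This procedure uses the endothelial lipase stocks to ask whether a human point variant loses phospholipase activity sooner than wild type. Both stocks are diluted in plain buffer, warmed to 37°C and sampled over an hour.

Use a direct comparison of decay curves. Extra baselines become necessary when soluble endothelial lipase is warmed with heparin, since 1 U/ml can shorten its half-life and unequal exposure could make a normal variant look fragile. On this bench, only the lipoprotein lipase plates receive heparin, so none enters these samples.

1. Hold both stocks on ice until the start, because cold slows spontaneous inactivation.
2. Transfer them to 37°C together and chill aliquots at 0, 5, 10, 20, 30 and 60 minutes. Much of the activity disappears early, so the first points matter most.
3. Assay at room temperature and subtract the blank from each linear slope. The cooler reading limits further loss.
4. Fit ln(activity) against incubation time, omitting values near background because their logarithms are noisy. The half-life is ln(2) divided by the magnitude of the slope. For a curved plot, interpolate the time to half activity.
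5. Compare variant with wild type within each batch, then repeat with fresh harvests, because preparations vary. Report the half-lives without further adjustment.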